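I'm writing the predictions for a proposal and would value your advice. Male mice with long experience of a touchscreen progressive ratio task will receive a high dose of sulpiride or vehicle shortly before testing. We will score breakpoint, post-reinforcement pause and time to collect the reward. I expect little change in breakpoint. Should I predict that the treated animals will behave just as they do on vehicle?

Be prepared for mice that score normally but move less. With sulpiride at 100 mg/kg intraperitoneally, 20 minutes before testing, expect beam-break rates to fall by roughly 30% at both ends of the chamber, while your three measures show no clear change. Those measures alone would make an active drug look inactive.

Tie the prediction to your regimen, because the pattern varies. At 50 mg/kg and 40 minutes, breakpoint and front activity both fall, with no clear change at the rear.

Add activity to the proposal as a separate outcome. During each session, record breaks per minute from a beam 6 cm from the screen and another 3 cm from the magazine. For every mouse, calculate 100 × (drug − vehicle) / vehicle for each rate and each task measure, then compare the mean changes with their confidence intervals. Performance counts as spared only if its intervals exclude a meaningful change.

If you choose 100 mg/kg and 20 minutes, predict reduced activity with no detected change in task performance.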